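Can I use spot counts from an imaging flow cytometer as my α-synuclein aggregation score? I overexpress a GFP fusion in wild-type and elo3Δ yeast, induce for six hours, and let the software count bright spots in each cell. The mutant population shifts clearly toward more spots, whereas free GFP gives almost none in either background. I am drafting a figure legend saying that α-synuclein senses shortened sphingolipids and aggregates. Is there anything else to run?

That legend could credit α-synuclein with something an inert membrane protein also does. Deleting ELO3 drives plasma membrane-anchored GFP into spots while free GFP stays diffuse, and counting more cells cannot separate those explanations.

Append the nine C-terminal residues of Ras2 to the very end of GFP. Express it from your plasmid at a comparable level, check that it harmlessly outlines wild-type cells, and run both backgrounds with identical spot settings. If its shift resembles α-synuclein's, describe general mislocalization of membrane-targeted proteins. Only an excess shift could suggest specificity.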